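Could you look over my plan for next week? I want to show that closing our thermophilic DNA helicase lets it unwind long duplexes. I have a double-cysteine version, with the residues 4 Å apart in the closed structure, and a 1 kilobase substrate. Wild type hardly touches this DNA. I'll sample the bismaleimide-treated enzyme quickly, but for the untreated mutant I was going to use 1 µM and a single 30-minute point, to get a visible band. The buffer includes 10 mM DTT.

Plan for your untreated mutant to be fast as well. Its cysteines can lock it through a spontaneous disulfide, possibly despite your DTT. Use 10–500 nM and sample at 10, 20, 40 and 60 seconds, since a kilobase needs about 25 seconds at 40 base pairs per second, plus loading.

You'll need a different baseline, or you will understate the benefit of closure. Crosslink one portion straight after reducing and desalting it. Compare it with untreated mutant and wild type across 0, 10, 25, 50, 100 and 150 mM fresh DTT. Look for the untreated enzyme to weaken while the chemically linked one holds up. If they all weaken, suspect the assay's DTT tolerance.

Use the gentlest dose and preincubation at which the untreated/crosslinked ratio has fallen and leveled off, and leave that DTT in both reactions. Should that prove impractical, make a single-cysteine control.

I wouldn't be surprised if you needed more than 50 mM, but experience is confined to one helicase. Check your enzyme by mass spectrometry after an acid quench and denaturing alkylation.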